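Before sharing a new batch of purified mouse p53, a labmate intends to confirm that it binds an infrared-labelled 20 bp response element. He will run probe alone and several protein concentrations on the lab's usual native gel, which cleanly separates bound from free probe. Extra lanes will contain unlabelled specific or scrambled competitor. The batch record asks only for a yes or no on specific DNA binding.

His plan fits the question. A native shift becomes limiting when someone needs to know which p53 oligomers carry the DNA, because native mobility does not translate simply into size. That question calls for mild glutaraldehyde fixation and a cold SDS gel, where short duplexes stay with the tetramer and its multiples.

Here the record asks only whether the batch binds specifically, and his gel already resolves complex from free probe. No band needs to be assigned to an oligomer. Adding fixative and SDS would introduce ways to lose signal without helping him complete the record.

He should hold the probe amount constant, use the usual binding buffer, and add the two competitors at the same molar excess. A lane with a trusted p53 batch would help distinguish an inactive preparation from a failed assay.

He can run and scan the native gel as usual, and pass the batch if it gives a protein-dependent shift that the specific competitor removes more effectively than the scrambled one.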